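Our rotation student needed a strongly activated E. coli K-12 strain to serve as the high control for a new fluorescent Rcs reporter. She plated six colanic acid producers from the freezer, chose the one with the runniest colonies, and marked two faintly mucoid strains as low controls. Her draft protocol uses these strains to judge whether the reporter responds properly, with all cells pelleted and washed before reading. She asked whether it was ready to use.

These controls could make a good reporter look broken. Runny colonies may simply release more of their polymer, while a faintly mucoid strain that holds on to it may have much higher capsule expression. A supposed low control could then correctly outshine the high one.

I recommended assigning the controls from transcripts. She should grow all six and their parent in the assay medium at the assay temperature, sample exponential and stationary cultures, and measure *wza* and *rprA* by RT-qPCR. After normalizing to 16S rRNA and then the parent, she can choose high and low strains for the growth phase she will use.

The wash also needs checking, because anchored capsule can keep cells suspended and the brightest cells might be discarded. She should centrifuge 1 ml at 3,300 × g for 10 minutes and compare mid-depth turbidity with the starting value. If much remains, she should use whole culture for both RNA and fluorescence.

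Swapping the labels would not solve the problem, since the evidence is too slight to make faint mucoidy a sign of strong activation.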